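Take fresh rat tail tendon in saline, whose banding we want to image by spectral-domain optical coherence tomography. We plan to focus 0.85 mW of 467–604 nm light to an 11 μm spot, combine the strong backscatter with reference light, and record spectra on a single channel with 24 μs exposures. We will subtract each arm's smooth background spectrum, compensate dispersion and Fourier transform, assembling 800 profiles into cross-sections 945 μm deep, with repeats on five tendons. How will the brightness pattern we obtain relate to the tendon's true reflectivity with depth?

With strong backscatter and a single channel, we record light from different tendon layers interfering with itself as well as with the reference. These autocorrelation terms are fringes, so subtracting smooth backgrounds leaves them in place. The Fourier transform puts them at depths equal to the separations between scatterers, producing a haze near zero delay and possibly ghost bands. Their amplitude relative to the real signal scales roughly as the square root of the sample-to-reference power ratio. They would be minor with an overwhelmingly stronger reference, but we cannot assume that for bright tendon when the camera's capacity limits the reference power.

Our profiles will therefore not be a direct map of reflectivity. The shallow part of the image may contain false brightness, while real structure fades with depth because tendon scatters visible light strongly, the beam stays focused over only a few hundred micrometres, and spectrometer sensitivity falls with delay. Speckle and birefringence can add further patterning, and five tendons will reproduce the systematic effects without removing them.

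We should block the reference and transform the unsmoothed sample spectra, since any structure remaining is artefact. We can then reduce it by increasing the reference-to-sample ratio or moving the tendon away from zero delay, or cancel it by subtracting opposite-phase spectra. After correcting for focus and roll-off, we can interpret band positions, although their brightness will still depend on the overlying tissue.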